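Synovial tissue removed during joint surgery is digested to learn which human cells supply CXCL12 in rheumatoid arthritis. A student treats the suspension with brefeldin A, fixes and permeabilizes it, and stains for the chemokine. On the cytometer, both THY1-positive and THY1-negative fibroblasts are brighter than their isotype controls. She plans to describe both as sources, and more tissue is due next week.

Question 1. Has she shown that both subsets make CXCL12?

She has not. Her stain includes any chemokine captured on the cell exterior. Brefeldin A does not clear this pool, and the antibody recognizes it specifically, so the isotype comparison cannot flag it.

Question 2. What should she measure in the next specimen?

She should stain one portion intact and cold before fixation and permeabilization, and another after permeabilization, matching antibody dose and settings. Once each portion's own background is subtracted, the medians give surface and total signal. Their difference approximates each subset's internal protein, imperfectly because fixation affects staining. She also needs transcript data for each subset, such as sorted-cell qPCR, to distinguish synthesis from endocytosis.

Question 3. How should she interpret the outcome?

Internal protein backed by transcript marks a producer. Predominantly external protein with little transcript points to capture, without ruling out some synthesis. If surface staining is negligible, this concern largely disappears. Evidence for unequal capture comes from mouse melanoma, so its extent in synovium must be measured.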